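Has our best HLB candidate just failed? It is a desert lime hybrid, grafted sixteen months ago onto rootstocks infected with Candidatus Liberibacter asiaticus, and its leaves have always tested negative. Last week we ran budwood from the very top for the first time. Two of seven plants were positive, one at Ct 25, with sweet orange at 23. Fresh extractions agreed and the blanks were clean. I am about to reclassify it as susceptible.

Keep it for now. Above an infected rootstock, even top budwood can occasionally read like sweet orange without transmitting infection. You may be detecting imported cells, including dead ones.

Put that budwood onto healthy sweet orange and check recipient leaves after one and two years. Continue sampling the hybrid's leaves, then finally cut it to 5 cm above the union and test regrowth at 30 days. If all remain negative while susceptible controls turn positive, call it apparently resistant, noting the stem DNA. Keep watching, since slight or transient infection remains possible.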